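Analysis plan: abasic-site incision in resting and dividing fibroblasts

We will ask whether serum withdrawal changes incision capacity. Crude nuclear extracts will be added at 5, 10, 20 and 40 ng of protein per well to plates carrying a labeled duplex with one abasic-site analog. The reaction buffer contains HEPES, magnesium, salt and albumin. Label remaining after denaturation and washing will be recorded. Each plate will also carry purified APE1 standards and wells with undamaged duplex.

The assay will run in the usual buffer. Crude extract can give misleadingly low repair activity on immobilized DNA, probably because its DNA-binding proteins cover the substrate. This matters in glycosylase assays that need more than roughly 0.5 µg of extract per well, and those call for nonspecific competitor DNA. Our largest load is 0.04 µg, more than tenfold below that approximate threshold and in the range where incision assays work without competitor. None will be added.

Retained signal from the standards will be fitted to y = A·exp(−Bx) + C, where x is APE1 activity. Sample signals will be converted with x = −ln[(y − C)/A]/B. Readings near the plateau will be excluded because small signal errors there produce large errors in activity.

For each extract, we will report activity per nanogram over the loads where activity is proportional to protein, provided that the undamaged duplex stays intact. Resting and dividing cells will be compared with independent cultures as replicates. Lower values will be interpreted as lower incision capacity.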